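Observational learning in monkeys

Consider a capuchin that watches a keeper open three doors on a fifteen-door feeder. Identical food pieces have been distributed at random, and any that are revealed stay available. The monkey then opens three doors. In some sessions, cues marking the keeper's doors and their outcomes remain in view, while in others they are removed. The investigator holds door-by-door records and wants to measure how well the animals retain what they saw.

Subtracting mean rewards measures retention only if the animals pursue the same strategy in both kinds of session. Among adult humans, hiding a demonstration can lead a well-practised minority to repeat all of it, including its failures. Their rewards fall although they retain every location. This may not hold in capuchins, so examine each animal before attributing a deficit to memory.

Present the same range of demonstrations, from no food to three finds, in both conditions. Count baited doors passed over (M) separately from empty doors repeated (F). Then, disregarding three-find demonstrations, calculate how often each animal opens exactly the keeper's set. A proportion of one half or more marks a habitual copier, although neighbouring thresholds should also be tried. Ask whether removing the cues makes such animals more common.

Expected food lost is (1−p)M + pF, where p is the probability of food behind an undemonstrated door. Describe the condition difference with and without copiers. If little remains without them, general forgetting is a poor explanation. Whether the copiers remember which doors paid requires a separate test.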